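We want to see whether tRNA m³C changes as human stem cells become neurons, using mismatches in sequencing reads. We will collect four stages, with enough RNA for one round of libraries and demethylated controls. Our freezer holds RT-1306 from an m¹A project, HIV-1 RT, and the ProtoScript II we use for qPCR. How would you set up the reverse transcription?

You are choosing among tools whose credentials all come from other jobs. It is natural to sort them by those credentials, but an enzyme's handling of one unusual substrate need not follow from its overall accuracy or its skill with another.

On reputation, you would put RT-1306 first as the modification specialist, HIV-1 RT second as the careless copier, and ProtoScript II last as an M-MuLV derivative likely to stall. You would then commit your only RNA having rejected the enzyme likely to give the most informative reads.

Start with ProtoScript II. At m³C it stops less than HIV-1 RT and produces slightly more mutations than either HIV enzyme. That is an observation without an explanation, and it rests on one sequence context, with magnesium possibly limiting for the HIV enzymes. Still, ProtoScript II detects nearly all the well-established human tRNA sites.

Add a synthetic m³C spike-in before 3′ ligation. Use the supplied buffer, 1 mM dNTPs and 10 mM DTT, and incubate for one hour at 42 °C, then 16 hours at 35 °C. Keep this identical across stages, and follow the mismatches, mainly C-to-T, that disappear on demethylation at position 32 of serine and threonine tRNAs.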